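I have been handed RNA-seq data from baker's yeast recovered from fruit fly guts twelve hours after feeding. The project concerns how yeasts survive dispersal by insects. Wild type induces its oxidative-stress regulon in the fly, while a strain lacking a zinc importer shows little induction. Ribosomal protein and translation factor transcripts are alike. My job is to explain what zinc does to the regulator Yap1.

Perhaps this strain cannot induce anything by then. Ribosomal transcripts cannot tell me, since proportions do not measure synthesis. The precedent is just one bacterium in macrophages, so I need to check.

I'll give both strains an estradiol-inducible fluorescent reporter, validate it in culture, and pulse separate flies soon after feeding and at twelve hours. I'll score the fraction of independently stained yeast exceeding vehicle controls, and plate for survivors. If live mutants respond early but not late, while wild type responds at both times, I'll conclude quiescence. A lasting response would justify studying Yap1.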